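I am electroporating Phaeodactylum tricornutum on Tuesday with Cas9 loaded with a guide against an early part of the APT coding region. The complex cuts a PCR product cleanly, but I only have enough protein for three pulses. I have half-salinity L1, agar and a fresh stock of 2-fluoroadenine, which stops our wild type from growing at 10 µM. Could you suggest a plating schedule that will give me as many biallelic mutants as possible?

You need one more reagent, which is adenine. Make each litre of selection agar with 1.53 mg of 2-fluoroadenine and 5 mg of adenine free base, giving 10 µM and 37 µM respectively.

Your sensitivity test shows that the drug stops wild-type cells, but it says nothing about how many new mutants survive. Substantially more do when adenine is present, and you should still get clean selection. This holds even though the mutants have lost their adenine salvage enzyme and the same dose makes wild-type cells sick.

After Tuesday's pulses, keep the cells in plain medium so that leftover APT protein can decline. Thursday is a sensible day to plate. Spread everything, at several densities, and include guide-free cells on the same agar and a viability check on plain agar. Wait at least a fortnight, then restreak and genotype both alleles.

The dose and timing are working values, and the size of the improvement is not well established. You can gauge it by sharing one pulse equally between supplemented and unsupplemented drug plates, with guide-free controls on each.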